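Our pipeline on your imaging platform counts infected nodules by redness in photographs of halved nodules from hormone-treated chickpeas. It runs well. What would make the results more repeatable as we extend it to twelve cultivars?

The biggest gain would come from scoring infection by something other than redness. In chickpea, cytokinins such as BAP can induce pseudonodules that turn pink inside by three to four weeks without any rhizobia. Your pipeline would count these as infected, which could hide inhibition or suggest stimulation. Young or ineffective infected nodules can be white, too. It isn't known how these errors vary with cultivar or hormone treatment, so you could get a very repeatable but wrong ranking.

Before scaling up, grow each cultivar with and without hormone, both inoculated and uninoculated. Red swellings on uninoculated, hormone-treated plants are probably pseudonodules if the uninoculated, untreated roots stay bare. Then take about 30 nodules per cultivar across treatments and colours, photograph one half, and score the other blind in sections stained with 0.05% toluidine blue at pH 4.4. Infected cells are large, with dark purple contents. Mesorhizobium qPCR on surface-sterilised nodules is a good alternative for larger numbers. Keep colour scoring only where it agrees. Elsewhere, section a random sample from each plant and multiply its infected fraction by that plant's total, or use a stably marked GUS or GFP strain. Report unverified counts, including your existing ones, as red nodules.

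For imaging, fix the lighting, exposure, white balance and magnification, and include a colour card and scale in every frame. Cut through the middle along the long axis and photograph at a set interval, ideally within five minutes, because cut faces brown and dry. Crossed polarisers on the lamp and lens remove most wet glare.

Measure redness on a calibrated scale such as CIELAB a*, comparing the centre with the same nodule's cortex to allow for background pigment, which may differ between desi and kabuli types. This won't exclude pseudonodules with pink centres. Where redness does track infection, set the threshold on your verified nodules, test it on separate plants, and then lock it along with the software version. Keep the raw images and continuous scores so you can reanalyse later.

Start with six to eight plants per cultivar and treatment, spread over three runs with every cultivar randomised within each. Keep the inoculum, dosing and harvest age constant, and treat the plant as the replicate. Report both infected and total counts, since extra pseudonodules can change the percentage without changing infection.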